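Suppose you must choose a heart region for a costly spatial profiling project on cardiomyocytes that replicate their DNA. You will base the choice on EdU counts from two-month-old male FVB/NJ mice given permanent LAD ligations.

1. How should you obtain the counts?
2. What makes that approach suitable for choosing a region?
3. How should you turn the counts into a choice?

1. Schedule EdU for days 12–15 after ligation, when labeling peaks in this model. Inject 200 µg intraperitoneally each day and harvest on day 17.
2. EdU tags only DNA made shortly after injection. The tempting first-week schedule yields around a tenth as much or less, so useful regions could look empty.
3. Identify cardiomyocyte nuclei by Tnnt2 intronic RNAscope and score each zone separately. Expect about 2% labeled in the infarct zone and 0.5% in the border zone. For the highest labeled fraction, choose the infarct zone's surviving cardiomyocytes.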